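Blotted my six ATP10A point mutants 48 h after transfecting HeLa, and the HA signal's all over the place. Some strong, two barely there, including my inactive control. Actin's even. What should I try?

Uneven transfection is my first bet, since actin only shows equal loading. Check the plasmids' concentration and quality, then repeat alongside wild type with equal DNA, a little GFP plasmid and cotransfected CDC50A, which ATP10A needs to leave the ER. Warm samples at 37 °C for 20 minutes, because boiling can aggregate it.

If GFP tracks HA, remake the weak plasmid preps. If GFP is even and the same two stay faint, sequence those plasmids, including the tag, then suspect instability, which can affect inactive mutants too. Rescue by 10 µM MG132 for six hours would support degradation, and growth at 30 °C may help.

Compare surface levels before interpreting activity, and if your control stays low, try another inactivating mutation. Changing the phosphorylated aspartate can lower expression, depending on the flippase, so if that's your control, test Glu to Gln in the DGET dephosphorylation motif instead.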